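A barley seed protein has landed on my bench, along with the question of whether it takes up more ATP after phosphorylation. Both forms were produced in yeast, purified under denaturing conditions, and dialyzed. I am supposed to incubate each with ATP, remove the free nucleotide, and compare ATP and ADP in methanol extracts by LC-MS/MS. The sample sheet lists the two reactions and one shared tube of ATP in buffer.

Either form might still hold yeast ATP or ADP despite denaturation, and unequal leftovers could masquerade as an effect of phosphorylation. The shared tube would never expose that. I have no evidence for this protein, so I will also extract each form after an identical incubation without ATP, correcting against buffer alone. After converting everything to moles per mole of recovered monomer, I will deduct each form's own background from its ATP-blank-corrected total. I will record all three figures and compare the gains against replicate uncertainty.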